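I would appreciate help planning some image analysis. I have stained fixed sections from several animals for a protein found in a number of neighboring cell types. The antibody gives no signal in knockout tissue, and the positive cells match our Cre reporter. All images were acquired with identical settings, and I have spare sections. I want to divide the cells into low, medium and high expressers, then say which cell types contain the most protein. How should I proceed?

Before setting any cutoffs, find out whether a different antibody puts your cells in the same order. Your controls establish which cells are positive. Two antibodies can both pass those controls while one stains a cell type weakly and the other stains it strongly. Epitope masking is a possible explanation. Such a bias would return in every animal and survive both normalization and percentile grouping.

1. Obtain an antibody from another host, ideally recognizing another part of the protein, and co-stain spare sections from several animals. Titrate both, run each alone to reveal competition, and exchange fluorophores to exclude channel effects.

2. Outline cells with an unrelated marker. Record the background-subtracted mean intensities, A and B.

3. For clearly positive cells, compute d = log2(A/median A) − log2(B/median B), using each field's medians. Plot d by cell type and size. A one-unit separation between types means a twofold disagreement about their relative levels. Base confidence intervals on animals. Do not settle for good overall correlation, which can conceal an uncommon discordant type.

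4. Make your three groups once from A and once from B, cross-tabulate the assignments, and compare cell types both ways. Accept a difference if its direction holds and the disagreement is small beside it. This supports the ranking without proving that signal is proportional to concentration.

5. If the answers conflict, neither average them nor choose the brighter stain. Turn to an endogenous protein tag or mass spectrometry of sorted cells. Transcripts help only indirectly, and your Cre reporter cannot decide because its brightness depends on a separate promoter.

Until a difference is confirmed, describe it as weaker labeling with the named antibody, which may reflect detection rather than abundance. Evidence for this problem is limited and mostly qualitative, so its frequency and usual size are unknown. The co-stain checks for it in your own tissue.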